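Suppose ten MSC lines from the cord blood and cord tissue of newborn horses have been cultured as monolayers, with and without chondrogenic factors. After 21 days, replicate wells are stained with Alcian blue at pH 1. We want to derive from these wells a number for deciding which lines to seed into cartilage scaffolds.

Bound dye has two components, so write the total as T = C + M, where C lies within cells and M lies in extracellular matrix. Cartilage requires M, yet a line with large C and negligible M can give the same T as a productive line.

Dividing by cell number N gives C/N + M/N, which retains the cellular term. Subtracting controls gives ΔC + ΔM, and induction can make ΔC large. Extraction measures only T.

The terms differ in position, so we must separate them by microscopy. Image coded wells at 10× and 20× in brightfield and phase contrast. Assign a field 1 if blue extends between and beyond cells, and 0 if it is absent or confined to them. Clumps lacking matrix at their edges remain unresolved.

The score is then S = mean(induced) − mean(uninduced). Advance lines with reproducibly positive S, highest first, with replicate scatter defining ties.

S is unvalidated, particularly for ranking within one tissue, so confirm the choice by safranin O and type II collagen after 28 days in scaffolds.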